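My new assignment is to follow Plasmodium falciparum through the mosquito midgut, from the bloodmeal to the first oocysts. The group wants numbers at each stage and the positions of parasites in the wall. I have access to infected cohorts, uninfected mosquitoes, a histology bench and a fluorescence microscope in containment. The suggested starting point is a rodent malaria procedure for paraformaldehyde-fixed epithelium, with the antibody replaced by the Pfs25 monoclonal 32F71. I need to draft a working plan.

What would an empty gut mean under that procedure? Possibly nothing, since 32F71 appears blind to ookinetes once they have been in paraformaldehyde. My uninfected mosquitoes would pass as good controls even if the stain detected no parasites at all.

So my first job is a positive control. I will take bloodmeal ookinetes from one infected batch, leave half unfixed, fix the rest as proposed and stain both beside uninfected samples. If only the unfixed parasites glow, the procedure is unusable. Distortion of the epitope is only a probable explanation, and other Pfs25 clones may cope. I will not trust a quick prefix or fixed oocysts without checking.

After that, each stage gets its own preparation.

Bloodmeal forms are easiest. I will homogenise guts, air-dry the material on coated slides, give it two minutes in ice-cold acetone and stain. This gives numbers without locations.

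Invasion will take most of the labour. At 28–32 hours I need guts with the blood still inside, oriented and sectioned completely at 2 µm, which comes to some 300–400 sections apiece. I will use Giemsa and 400–1000× magnification, matching profiles between adjacent sections to prevent double counts. Reaching the wall does not mean entering it, so parasites short of the epithelium, parasites inside it and oocysts get separate columns. If the group insists on sheets, I must first validate a different antibody, acetone or labelling before fixation.

Early oocysts come at 56–62 hours. Intact, unfixed guts go into FITC-32F71 in PBS, with no detergent because the target is external. I will titrate, taking 30 minutes at room temperature as a provisional time from homogenate work. After washing and mounting in a known orientation, I will image immediately in containment, seeking green rings on the basal face.

Lastly, part of every cohort goes on to conventional day 10 counts. Some decline could reflect oocyst death, but many oocysts after no early parasites would condemn my detection.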